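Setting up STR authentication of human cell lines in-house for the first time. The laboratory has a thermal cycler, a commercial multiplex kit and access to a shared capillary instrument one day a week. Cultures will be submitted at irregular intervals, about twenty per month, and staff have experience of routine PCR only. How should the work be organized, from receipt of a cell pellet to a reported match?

Run one weekly batch, amplifying the day before your instrument slot. Keep extraction and PCR setup apart from amplified products, with dedicated pipettes.

1. Log each pellet's claimed identity and passage. Request duplicate PBS-washed pellets of about a million cells and freeze them.
2. Extract one by spin column, alongside a blank. Quantify by fluorometry and dilute, since excess DNA is the usual beginner's problem.
3. Amplify the kit's recommended input, typically 0.5 to 1 ng, with positive and no-template controls. Freeze products promptly at -20°C until the run or any rerun. With some kits, Taq keeps working even at 4°C and makes alleles one base too long.
4. Mix about 1 µL product with 10 µL formamide containing size standard, denature at 95°C for three minutes and chill. Include allelic ladder in every run.
5. Check controls and review every call. Extra alleles at several loci suggest a mixture, although imbalance is common in tumor lines.
6. Compare at least the 13 core loci in ANSI/ATCC ASN-0002 using Cellosaurus CLASTR. Tanabe scores of 80% or more generally indicate a common donor. Repeat doubtful or mismatched results from the spare pellet.
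7. Report the profile, reference, score and conclusion, noting that mycoplasma and nonhuman cells need separate tests.

Before starting, arrange spectral calibration for your kit's dyes, then validate with about five known lines and a 10% mixture. Outsourcing is a good fallback for urgent samples and may cost less at this volume.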